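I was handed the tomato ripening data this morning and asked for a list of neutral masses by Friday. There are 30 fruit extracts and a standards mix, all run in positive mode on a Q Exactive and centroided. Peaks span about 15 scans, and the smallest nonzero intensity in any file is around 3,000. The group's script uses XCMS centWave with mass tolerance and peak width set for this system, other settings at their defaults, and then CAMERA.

Does anything need changing? CAMERA needs at least two related ions per compound, and centWave's default prefilter drops traces lacking three scans at 100 or above. That matters when reported intensities are small, as in centroided TripleTOF files, where weak adducts can vanish while [M+H]+ survives.

My lowest intensity is thirty times that threshold, though, and the peaks have plenty of scans. Even the faintest recorded adduct peaks will pass. I will leave `prefilter = c(3, 100)` alone, run the existing script, and confirm the standards' masses as I normally would.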